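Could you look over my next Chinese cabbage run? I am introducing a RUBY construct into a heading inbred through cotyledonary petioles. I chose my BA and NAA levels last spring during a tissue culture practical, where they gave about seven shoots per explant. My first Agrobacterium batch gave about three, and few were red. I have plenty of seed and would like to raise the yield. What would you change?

Losing about half your shoots to infection is ordinary, and I would make two changes.

Most importantly, sow the sterilised seed on medium with 50 µM tenoxicam, which dampens plant defences. Confine it to germination. That can lift shoot numbers by roughly 40%, whereas adding it to co-cultivation or shoot medium does not appear to help.

Next, choose your NAA again using inoculated petioles, since infection pushes the optimum above what suited your practical. Hold BA steady and compare the current level with several higher ones.

Dip the petioles for about two seconds at an OD600 of 0.2 and co-cultivate for three dark days at 23 °C. Move them to shoot medium with silver nitrate and an antibiotic against Agrobacterium, at 25 °C with 14 hours of light. Skip kanamycin and hygromycin, which cost further shoots, and pick by red colour at 25–30 days.

Support for the seedling treatment is limited and the estimate concerns total shoots. Confirm it against solvent-grown seedlings, with three replicates of 50 explants each, and genotype the red shoots.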